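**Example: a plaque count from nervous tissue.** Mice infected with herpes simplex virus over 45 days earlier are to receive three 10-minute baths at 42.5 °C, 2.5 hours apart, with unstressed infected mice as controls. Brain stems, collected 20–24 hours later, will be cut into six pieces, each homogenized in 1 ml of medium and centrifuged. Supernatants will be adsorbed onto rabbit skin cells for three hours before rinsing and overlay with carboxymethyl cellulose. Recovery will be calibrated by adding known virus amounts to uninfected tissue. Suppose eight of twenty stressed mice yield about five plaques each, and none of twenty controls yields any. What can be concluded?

Let's size the signal first. Five plaques is a small yield, but eight of twenty against none gives a Fisher probability of about 0.003. After 45 days the acute infection is long over, and homogenising destroys the living neurons needed for reactivation in culture, so the plaques represent virus already present at collection.

Could infected tissue inhibit detection in a way our calibration misses? Antibody is the obvious candidate. Roughly a microlitre of residual plasma in 6 ml is diluted several thousandfold, against neutralising titres that are probably in the hundreds. Local antibody could add some loss, but both groups have it. To invent our result, controls would need to hide nearly all their virus while heated mice did not, and there is little reason to expect that within a day. Any inhibition caused by heat would only shrink the difference. Spiking latently infected tissue would refine the absolute count.

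Now let's compare the clocks. Reactivation takes roughly 12 to 24 hours, which suits our collection time. Axonal transport covers a few millimetres per hour, so virus made in the trigeminal ganglion could also reach the brain stem in that window. This leaves its origin open, although its presence is secure.

We can conclude that heat stress triggers reactivation, giving small amounts of infectious virus in the brain stems of about 40% of mice at this time. That is probably a minimum, and the negative controls mean only that any virus was below detection. Showing that reactivation began in brain stem neurons would need an earlier time course alongside the ganglia, with viral antigen staining.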